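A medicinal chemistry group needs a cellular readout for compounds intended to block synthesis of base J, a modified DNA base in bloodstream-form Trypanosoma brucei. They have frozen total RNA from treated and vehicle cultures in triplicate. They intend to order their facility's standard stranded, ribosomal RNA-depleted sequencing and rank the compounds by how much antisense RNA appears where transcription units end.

The target is J, whose loss produces antisense peaks in poly(A) libraries but barely registers after depletion. Dilution is the likely reason, since depletion recovers roughly 10 to 100 times more baseline antisense. If a fraction f rises k-fold, the total becomes (1 − f) + fk, so quadrupling a 1% fraction gives only 1.03-fold. An active compound could look inert.

Split each sample into stranded poly(A)-selected and depleted libraries, comparing treated with vehicle within each. Rank compounds by the poly(A) peaks, and use depletion to catch broad increases like those following histone H4v loss.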